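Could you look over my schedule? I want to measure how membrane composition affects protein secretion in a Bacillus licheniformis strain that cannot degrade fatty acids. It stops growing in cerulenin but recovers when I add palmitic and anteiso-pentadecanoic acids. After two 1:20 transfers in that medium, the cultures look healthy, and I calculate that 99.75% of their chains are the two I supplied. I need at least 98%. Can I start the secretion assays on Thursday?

Your 99.75% was calculated, and it counts only inherited chains. Any continuing synthesis could add more, even in healthy cultures. Budget five to eight transfers, although that range rests on limited B. subtilis experience and your species may differ. At every transfer, run GC/MS on fatty acid methyl esters and inoculate a cerulenin culture without fatty acids. Growth there means the block has failed, while no growth still allows slow synthesis. Start the assays once measured native chains fall below 2%, and recheck the inhibitor if they plateau.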